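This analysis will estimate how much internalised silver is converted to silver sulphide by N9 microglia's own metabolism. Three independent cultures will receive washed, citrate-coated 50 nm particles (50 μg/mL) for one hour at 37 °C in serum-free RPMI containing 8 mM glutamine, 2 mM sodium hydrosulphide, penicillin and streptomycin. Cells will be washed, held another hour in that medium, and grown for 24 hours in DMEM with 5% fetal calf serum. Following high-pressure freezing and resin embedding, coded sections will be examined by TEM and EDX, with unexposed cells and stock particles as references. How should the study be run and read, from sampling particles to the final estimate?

I'll set the silver beside the available sulphur. At 50 μg/mL, silver is about 0.46 mM, so complete conversion to Ag2S needs 0.23 mM sulphide. Could RPMI itself supply that? Its roughly 0.2 mM cystine and 0.1 mM methionine hold sulphur in organic forms that release little sulphide in two hours, so I'd expect only minor surface changes from the base medium.

But this recipe adds 2 mM sodium hydrosulphide, nearly nine times what all the silver needs. The reaction also takes about 0.12 mM oxygen, against roughly 0.2 mM dissolved and more entering from the air. Some sulphide will escape or oxidise, but about 90% would have to vanish before it became limiting. Millimolar sulphide attacks silver nanoparticles over minutes to hours, and citrate offers little protection. Conversion will therefore run alongside uptake. The second hour supplies more sulphide, and H2S crosses membranes, so even internalised particles are exposed.

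I'd expect substantial sulphidation without any metabolism, although 50 nm particles may keep metallic cores. EDX cannot tell where the sulphur came from, and neither stock particles nor unexposed cells reveal this background. Subtracting a cell-free value would be unreliable if conversion is already extensive.

As written, then, the study cannot give the metabolic fraction. I'd omit hydrosulphide from both incubations, keeping it only as a positive control, collect cells after the chase and after 24 hours, and run cell-free particles through the same media. I'd sample sections systematically, analyse clearly intracellular particles and fine silver deposits alike, and subtract adjacent cellular sulphur, avoiding osmium and lead, whose lines crowd sulphur's. The converted fraction is roughly twice the atomic S:Ag ratio, with diffraction or lattice spacings needed to distinguish Ag2S from silver thiolates. Weighting by silver content within each culture, I'd report the rise over 24 hours as cell-associated conversion, crediting it to the cells insofar as it exceeds the cell-free change.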